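An enzymologist would naturally assume that valinomycin simply discharges the voltage across a vesicle membrane, letting any enzyme that works against that voltage speed up. But it can also inhibit one nitric oxide reductase directly. The effects can cancel, making a charge-moving enzyme look electrically neutral.

A botanist applies streptomycin to stop chloroplasts making protein and repairing light damage. It also slows the removal of a protective pigment, possibly as an indirect response, although the enzyme responsible is made outside the chloroplast. The mechanisms differ, but each tool alters something presumed untouched.

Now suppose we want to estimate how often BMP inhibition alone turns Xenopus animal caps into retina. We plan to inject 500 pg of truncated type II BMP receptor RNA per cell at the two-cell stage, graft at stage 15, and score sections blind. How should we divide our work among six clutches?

We too are equating a treatment with its intended action, and replication will only make any resulting bias more precise. Our valinomycin is the receptor, and our bystander is Activin/Nodal–Smad2 signaling, which can collapse while BMP is only partly blocked. Here the effects reinforce each other, because dual blockade promotes retina, so our estimate could be too high.

Laboratories disagree on this, so spend three clutches checking. Titrate from 500 down to 30 pg, include a zero, and blot both phospho-Smad1/5/8 and phospho-Smad2 at stage 15. Stay below any dose that lowers Smad2 activity, accepting that nothing selective may remain. Use each remaining clutch for control, receptor, the Activin/Nodal inhibitor SB431542 at 100 µM, and both. Budget that comparison again outside frog caps, since prolonged dual blockade can repress eye-field genes in adherent human embryonic stem cells.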